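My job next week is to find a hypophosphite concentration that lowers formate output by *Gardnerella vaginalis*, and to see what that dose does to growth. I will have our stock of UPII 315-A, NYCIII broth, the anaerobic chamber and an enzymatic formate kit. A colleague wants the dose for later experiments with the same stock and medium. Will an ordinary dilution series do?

An inhibitor of formate production has to be tested in something that produces formate. That becomes a problem when people reach for the type strain, ATCC 14018, which secretes none that can be detected and whose growth is less affected by hypophosphite. Our stock is UPII 315-A, an established producer, and the dose is for use in that same strain. An ordinary series will do.

1. I will prepare twofold dilutions of hypophosphite in pre-reduced NYCIII, along with broth containing no inhibitor. Each concentration gets three culture tubes and an uninoculated blank.

2. I will inoculate the culture tubes to the same starting density and incubate everything anaerobically at 37°C for 48 h.

3. At harvest I will resuspend the cells and read OD600, then spin them down and collect the supernatants.

4. I will run the supernatants and blanks against the kit's standard curve, diluting any that exceed its range. Subtracting the matching blank removes the signal contributed by the medium.

5. For each dose, I will divide net formate by the mean net formate of the untreated cultures, and do the same for blank-corrected OD600. Plotting both against concentration lets me see whether formate falls more steeply than growth, which matters because a thinner culture will tend to release less anyway.

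6. I will choose the lowest concentration that gives the reduction my colleague needs, extending the series if it does not bracket that point. The record will give the strain, medium, incubation time and effect on growth alongside the dose.

Nothing here calls for ordering another isolate or running a strain comparison first. I will book the chamber and set up the series with the stock we have.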